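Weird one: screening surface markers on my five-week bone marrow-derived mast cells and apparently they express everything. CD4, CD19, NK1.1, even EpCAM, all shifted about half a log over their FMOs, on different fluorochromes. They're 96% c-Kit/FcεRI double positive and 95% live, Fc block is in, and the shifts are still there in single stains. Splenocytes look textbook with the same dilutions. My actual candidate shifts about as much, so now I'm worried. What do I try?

This looks like nonspecific binding of the conjugates, so treat your candidate as unproven for now. Cultured mast cells bind antibodies even with Fc block, probably through their granules, and an FMO can't reveal that because it omits the antibody doing the sticking.

Gate instead on the full panel with the test antibody replaced by an isotype matched for fluorochrome and concentration, setting the boundary above its dim population (say, at the 99.5th percentile). To suppress the binding, add heparin alongside the Fc block, treating stains and controls identically. The dose needs titrating, so try a range around 100 U/ml.

Too much antibody or incomplete Fc blocking could also contribute. Separate these in one plate using CD19, your candidate and their isotypes. Run four twofold dilutions in your usual buffer, then repeat with heparin and with stronger blocking (anti-CD16/32 at 10 µg/ml plus 5% mouse and rat serum). Block for 15 minutes, stain on ice without washing the block out, and wash three times. Spin down antibody aggregates first, and handle the cells gently to avoid degranulation.

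Keep the condition with the least heparin that brings CD19 and the isotypes close to their FMOs while preserving c-Kit and your candidate's staining on a known positive cell. If the background is worst with cyanine tandems, try plain PE or APC, still with an isotype.

If the candidate still stands above its isotype and the irrelevant antibodies, check that excess unlabelled antibody of the same clone competes it away while unlabelled isotype doesn't. Knockout mast cells are the best confirmation. If it disappears with the background, try qPCR on sorted cells and a second clone before dropping it, since weak expression could still be hidden.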